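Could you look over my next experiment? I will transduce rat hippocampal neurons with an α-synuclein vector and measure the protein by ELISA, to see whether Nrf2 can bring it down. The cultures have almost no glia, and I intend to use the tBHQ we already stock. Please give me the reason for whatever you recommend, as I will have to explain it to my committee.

Build the test around trichostatin A (TSA) followed by CDDO-TFEA. In mouse cortical neurons, TSA relieves epigenetic repression of Nrf2, and CDDO-TFEA then lowers over-expressed α-synuclein. Neither works alone, and 10 µM tBHQ gives no detectable lowering even after TSA. You will need to check that this carries over to rat hippocampus.

First confirm that Nrf2 mRNA rises after 16 hours of TSA in astrocyte-free wells. Next give 1 µM TSA for 8 hours, then 24 hours of either 250 nM CDDO-TFEA or your tBHQ. Include vehicle, single-drug and Nrf2-knockout controls. Alongside the ELISA, measure Hmox1, Nqo1, Jun and survival, since tolerance of either combination is uncertain.

Tell your committee that the difference between the drugs is known in mouse cortical cells, but its cause is not. tBHQ induces the stress gene Jun independently of Nrf2 and kills neurons from 10 µM upward. Its stress might cancel the benefit, or it might just activate Nrf2 too weakly. Choose your activator by whether α-synuclein falls and the neurons stay healthy.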